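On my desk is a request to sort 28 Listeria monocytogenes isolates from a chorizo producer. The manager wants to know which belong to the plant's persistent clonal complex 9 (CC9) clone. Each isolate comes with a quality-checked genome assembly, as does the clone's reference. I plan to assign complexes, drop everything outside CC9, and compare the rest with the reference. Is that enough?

I will assign each complex from the seven housekeeping genes in its assembly, using multilocus sequence typing (MLST). Dropping isolates goes wrong when the call comes from qPCR, because CC9 members lacking the target lmo1118 test negative, and weak signals can indicate the wrong complex. Here I have a genome for every isolate and am reading the genes that define the complex, so the marker has no bearing on my calls. I will drop the non-CC9 isolates as planned and compare the others with the reference by whole-genome MLST.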